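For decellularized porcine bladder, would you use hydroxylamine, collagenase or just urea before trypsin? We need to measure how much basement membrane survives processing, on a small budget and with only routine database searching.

I'd use urea and digest the whole suspension, pellet included. It's cheap, suits routine searching and releases enough laminin, nidogen, perlecan and collagen IV peptides for a comparison.

1. Freeze-dry and powder native and processed bladder, ideally matched pieces from at least three animals. Weigh before and after processing, and wash out detergent thoroughly.
2. Suspend 2 mg in 200 µL of fresh 8 M urea in 100 mM ammonium bicarbonate. Reduce with 10 mM DTT for two hours at 37 °C, then alkylate with 25 mM iodoacetamide for 30 minutes in darkness.
3. Dilute below 2 M urea, digest overnight with trypsin (1:50), add more for four hours, then acidify, spin and desalt.
4. Search against pig UniProt, with oxidized methionine and hydroxyproline as variable modifications.

Express signal per starting tissue mass, because removing cells enriches matrix and can hide losses in equal peptide loads. Add laminin or collagen IV staining to see whether the surviving layer is continuous.

If a substantial pellet remains, try collagenase or hydroxylamine on one native and one processed sample, and adopt it throughout if it changes your retention estimate. Collagenase goes before the urea and helps when collagen I swamps everything. It cuts collagen IV too, but that can still give a strong signal in a routine tryptic search, probably because its noncollagenous NC1 domains survive. Keep the supernatant in the digest, and check those peptides in your pilot, since recovery in bladder is uncertain. Hydroxylamine can go straight on the pellet, but it cleaves between asparagine and glycine, so allow semitryptic peptides.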